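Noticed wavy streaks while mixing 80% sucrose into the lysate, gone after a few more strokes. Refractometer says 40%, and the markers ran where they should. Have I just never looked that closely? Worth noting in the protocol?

Almost certainly I just hadn't caught them in the right light. The streaks are schlieren, which appear because 80% sucrose and lysate have very different refractive indices and bend light where they meet. They vanish once the mixture is uniform. With the refractometer reading 40% and the markers in the right place, nothing is wrong and nothing needs repeating.

It's worth one line in the protocol, since it makes a handy mixing endpoint: "Mix gently, avoiding foam, until no wavy streaks are visible against the light, including at the bottom of the tube, then confirm 40% by refractometer before overlaying."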